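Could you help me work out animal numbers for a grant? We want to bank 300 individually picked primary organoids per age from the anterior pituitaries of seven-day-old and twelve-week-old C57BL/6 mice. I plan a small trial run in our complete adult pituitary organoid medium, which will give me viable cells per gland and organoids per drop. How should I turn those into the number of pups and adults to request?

Settle the medium before doing the arithmetic. Complete adult medium lowers primary organoid yield from day-seven pituitary compared with a reduced recipe, while adult yield does not detectably differ. Your trial would therefore lead you to request more pups than you need.

1. Make reduced medium by adding 200 ng/ml RSPO1, 50 ng/ml EGF, 10 µM SB202190 and 100 ng/ml cholera toxin to your supplemented serum-free base. Keep all four, since dropping any one from complete medium nearly eliminates neonatal formation. Leave out FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide.

2. Make at least three independent preparations per age, recording viable cells per animal. A pool of pups counts as one preparation. Stain a sample of each for SOX2.

3. Divide every preparation between reduced and complete medium, with identical seeding. One workable choice is 10,000 cells per 30 µl drop of 70% Matrigel, with 10 µM Y-27632 at plating.

4. Count organoids at least 100 µm across on one fixed day, before any passage.

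5. For each age and medium, divide organoids by cells seeded. Divide that result by the SOX2-positive fraction to get yield per stem cell. In reduced medium, expect pups to lead by roughly fortyfold per cell and tenfold per stem cell.

6. Calculate animals needed as 300 ÷ (viable cells per animal × organoids per cell seeded × fraction of organoids successfully picked). Use your own values, round up, and allow a margin for variation between preparations.

Do not budget on a better recipe rescuing the adult arm. The reduced formula was optimized for neonates, and whether another would lift adult yield remains unsettled. Show both media in the application, and base the animal request on the reduced-medium yields.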